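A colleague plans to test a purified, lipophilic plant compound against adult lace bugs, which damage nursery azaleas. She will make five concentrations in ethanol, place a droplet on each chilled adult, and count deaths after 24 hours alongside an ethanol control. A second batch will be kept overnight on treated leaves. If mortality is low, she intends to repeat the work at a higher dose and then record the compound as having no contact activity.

The plan could demonstrate activity, but it cannot support that negative conclusion, because none of its preparations contains surfactant. In adult Asian citrus psyllids, the lipophilic insecticide VU041 can fail even at high doses without one. Including 0.01% Tween-80 improves its potency over tenfold by droplet and over a hundredfold as a residue. A different compound on lace bugs may behave differently, so that knowledge calls for a quick check.

She should first bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute one part with 99 parts ethanol. One cohort should be divided into six groups: a moderate dose, a high dose and a blank in this vehicle, and the same three in plain ethanol. Better kill with Tween-80 means keeping it in all doses and controls. Equally good kill means she can leave it out, while deaths caused by the surfactant blank mean lowering or replacing it.

She can then build the full curve in the chosen vehicle. The psyllid recipe offers a starting point of 1.5 mg/mL and four successive threefold dilutions, applied at 200 nL per abdomen to ten adults per dose in each of three cohorts. Control deaths should stay under 10%. Before fitting the 24-hour results, she should adjust the treated fraction dead, T, for the control fraction, C, as (T − C)/(1 − C).

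For leaves, she should dilute a DMSO stock into water containing 0.01% Tween-80, with 0.1% DMSO in treatments and controls alike. She can start at 10 ng/cm² and dry the deposits for 24 hours at 25 °C. Overnight exposure could miss slow action, so she should record intoxication and death separately at 24, 48 and 72 hours.

If nothing works, a different carrier or injection would be reasonable to try. I recommend running the six-group comparison before any dose increase, and naming the vehicle beside every potency she reports.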